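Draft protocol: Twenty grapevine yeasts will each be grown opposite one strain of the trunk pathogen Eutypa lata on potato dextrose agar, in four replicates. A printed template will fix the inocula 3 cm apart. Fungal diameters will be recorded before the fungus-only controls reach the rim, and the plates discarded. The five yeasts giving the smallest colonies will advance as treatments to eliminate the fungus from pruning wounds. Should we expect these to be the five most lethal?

Comments: Variable spacing often spoils such assays, but the template deals with it.

The draft draws a conclusion about death from a measurement of spread. An organism held in check can stay small and healthy, whereas one that succumbs slowly may cover a good deal of ground first. The two rankings need not agree.

Your five could therefore all leave Eutypa alive, with the lethal yeasts going out among the discarded plates. In the ash dieback fungus, inhibition is a poor guide to killing, possibly because lysis follows expansion. That is only grounds for suspicion in Eutypa, but don't expect the lists to match until you have tested survival directly. I would amend the protocol as follows.

1. Add a second Eutypa strain, since killing may not extend from one to another, and a non-antagonistic yeast, since mere company can reduce growth.

2. After measuring diameters, transfer an equal plug of mycelium from every plate, including controls and weak inhibitors, to fresh agar. Keep the sampling position consistent and clear of the yeast.

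3. When control plugs have grown well, express regrowth as a percentage of theirs, excluding the plug. Zero suggests killing, and about 100 means reversible suppression. Flag plugs from which yeast emerges.

4. Choose on both scores, preferring yeasts that abolish or sharply reduce regrowth of one strain and inhibit the other beyond the non-antagonistic control. Keep a strong reversible inhibitor among the five for comparison on vines.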